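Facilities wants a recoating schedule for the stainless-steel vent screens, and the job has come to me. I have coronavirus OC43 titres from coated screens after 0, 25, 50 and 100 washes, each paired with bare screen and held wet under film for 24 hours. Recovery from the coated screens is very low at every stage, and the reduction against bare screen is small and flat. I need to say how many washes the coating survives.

First I need virus held on inert plastic for the same time, because without it I cannot separate the steel's effect from ordinary decay. Wet steel can lower OC43 recovery by several logs. A screen stripped of its coating could therefore look just like a new one, and a flat curve would say nothing about durability. That behaviour is known from very little material, so I must check our screens.

I'll repeat with three sterile plastic dishes, matching inoculum, film, incubation and recovery, plus bare screens recovered immediately. In mean log titres, baseline minus plastic is decay, and plastic minus bare is substrate activity. Plastic minus coated is a non-standard figure for the whole screen. It cannot set the schedule, since washing may expose more metal.

If the steel is active, I'll put 75 µL on 2.5 cm squares from every wash stage and on plastic, dry them in the cabinet for about three hours, and titrate. Once bare steel matches plastic, I can plot bare minus coated against washes and base the interval on that curve, stating that it applies to drying droplets.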